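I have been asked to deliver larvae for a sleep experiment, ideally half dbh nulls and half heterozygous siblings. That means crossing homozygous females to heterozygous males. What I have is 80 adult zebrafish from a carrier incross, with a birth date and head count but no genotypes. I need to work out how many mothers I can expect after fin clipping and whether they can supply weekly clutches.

I expect about 20 homozygotes, perhaps ten of them female if the sexes are balanced. The whole schedule depends on those ten surviving identification. Our ordinary tricaine bath, 0.16 mg/ml, often kills adult nulls, so I could end up with PCR results for mothers I no longer have. They survive 0.08 mg/ml, and since I can't pick them out, all 80 get that from the start.

I'll dilute 6 ml of buffered 4 mg/ml stock to 300 ml with system water. Working singly, I'll wait until balance and pinch response are gone but breathing is regular, then clip and transfer to clean water. I won't boost the bath for stragglers. Any that stay responsive go back unclipped pending veterinary advice. I'll watch each recovery and recheck that evening and the next day. This dose is only one lab's working value, so I'll type any dead fish as well.

Nulls also sometimes die during or just after spawning. I'll hold females in reserve, handle them sparingly and inspect them after each cross before promising weekly clutches.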